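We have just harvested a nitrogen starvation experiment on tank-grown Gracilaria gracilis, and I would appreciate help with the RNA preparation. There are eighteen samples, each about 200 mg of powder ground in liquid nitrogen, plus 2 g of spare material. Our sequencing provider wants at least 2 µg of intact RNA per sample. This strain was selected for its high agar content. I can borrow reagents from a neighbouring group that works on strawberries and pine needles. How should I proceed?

Plan on guanidine lysis followed directly by a silica column. Your neighbours may offer CTAB with lithium chloride, or a specialist kit for polysaccharide-rich plants, but either could leave you short of 2 µg with no sample left. For agar-producing reds, the simple column route tends to give around 10 µg from a portion this size, at least four times the CTAB yield, and the RNA is generally more intact.

The probable reason is that these algae contain relatively little that interferes with columns. Fast RNase inactivation therefore counts most, while prolonged handling and precipitation lose RNA. CTAB is mainly useful for browns, with their phenolics and alginate.

Begin with three portions of your well-mixed spare powder. Only a few agar producers have been examined, and season and condition may change the outcome. Use an ordinary plant RNA column kit or follow these steps.

1. Prepare lysis buffer containing 8 M guanidine hydrochloride, 20 mM MES and 20 mM EDTA.
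2. Vortex 150–200 mg of powder in 0.5 mL of buffer for one minute, without letting it thaw beforehand.
3. Pellet the debris at 15,000 g for five minutes at room temperature.
4. Transfer the clear liquid, mix in the same volume of absolute ethanol, and apply it to a silica RNA column.
5. Centrifuge at 8,000 g for one minute.
6. Using those settings, pass through 400 µL of 3 M sodium acetate once, then 500 µL of 70% ethanol twice.
7. Spin the empty column at 13,000 g for five minutes and recover the RNA in 20 µL of water.
8. Remove residual DNA with DNase.

Move to the eighteen samples once the pilot meets your 2 µg requirement with a 28S/18S ratio of 1.0 or higher. Aim for absorbance ratios around 2, treating them cautiously below roughly 80 ng/µL. If two preparations both yield enough, choose the one with better integrity. There is no clear benefit in adding phenol.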